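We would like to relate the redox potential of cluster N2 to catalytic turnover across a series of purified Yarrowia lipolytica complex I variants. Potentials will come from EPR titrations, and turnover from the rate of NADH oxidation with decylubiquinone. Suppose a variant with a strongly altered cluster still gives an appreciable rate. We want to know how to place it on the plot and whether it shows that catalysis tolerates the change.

A hasty plot would credit that variant with turnover that could belong entirely to another enzyme. The alternative dehydrogenase NDH2 can co-purify with Yarrowia complex I, so the measured rate is a sum:

v(NADH) = C + A + b.

Here C is complex I turnover, A is the NDH2 rate, and b is background. Piericidin A suppresses C but largely spares A. When C is zero, A therefore looks like resistant activity. Since A varies widely between preparations, subtracting the wild type's value cannot correct it.

Complex I also oxidizes deamino-NADH (dNADH), which NDH2 uses poorly. Changing donors largely removes A, giving

v(dNADH) ≈ C + b.

Inhibited wild type has almost no C, so it estimates the remaining background:

C ≈ v(variant, dNADH) − v(wild type, dNADH + piericidin).

Measure every enzyme at 0.5 µg/mL with 200 µM dNADH and 200 µM decylubiquinone, with and without 1 µM piericidin A, to obtain C and its inhibitor sensitivity. Plot piericidin-sensitive C against potential, entering any variant that matches inhibited wild type as having no detectable turnover, whatever its NADH rate.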